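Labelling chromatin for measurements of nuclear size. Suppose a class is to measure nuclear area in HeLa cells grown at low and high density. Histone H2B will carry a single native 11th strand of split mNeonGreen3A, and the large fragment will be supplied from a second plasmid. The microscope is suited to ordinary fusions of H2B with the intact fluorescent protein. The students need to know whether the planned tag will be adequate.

The suitability of the native mNG3A strand depends on how it is used. Its weakness appears in tandem arrays, where four copies on H2B in HeLa cells raise the signal by only about a third over one. Anyone building such an array should shorten the repeats by their last three residues and screen versions ending in aspartate.

The class construct contains one strand, so gain from repetition does not enter into it. A single native copy, joined by its large fragment, is almost as bright as the intact protein. A microscope suited to the intact fusion should therefore serve, and a screen of variants would add work without answering any need.

Co-transfect the two plasmids and allow time for expression and fluorophore maturation. Include cells given only the large fragment to establish background. Choose an exposure that shows nuclear edges without saturating the detector, then outline the nuclei and compare their areas between densities. The class should use the single native strand as planned.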